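At a glance, I'd have taken a crisp fluorescent outline to mean that a voltage sensor was all at the cell surface. My reading says otherwise. At the second excitation wavelength, internal compartments shine, probably because they're acidic, and they skew the whole-cell voltage estimate. Only membrane pixels should be used.

What I take from this is that one channel can look reassuring while the other collects light from different objects.

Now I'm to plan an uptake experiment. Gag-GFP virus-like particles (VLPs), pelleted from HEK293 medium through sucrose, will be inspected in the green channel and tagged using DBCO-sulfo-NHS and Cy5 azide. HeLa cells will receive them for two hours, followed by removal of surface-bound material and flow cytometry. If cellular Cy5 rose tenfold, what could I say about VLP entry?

I'd again be inspecting in one colour and summing in another, which sweeps in whatever else shines. Tidy green spots are my crisp outline, and co-pelleted extracellular vesicles are my hidden compartments. I could end up reporting vesicle uptake as VLP entry.

Though made by the same cells, these particles don't label alike. The less numerous vesicles can carry practically all the Cy5, so the rise would show only that labelled material entered. Cytometry offers no pixels to select, so I must check the input. I'll count how many green particles carry Cy5, and label matched mock-transfection vesicles to see whether they explain the stock's dye. If both implicate vesicles, I'll follow VLP entry through Gag-GFP instead.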